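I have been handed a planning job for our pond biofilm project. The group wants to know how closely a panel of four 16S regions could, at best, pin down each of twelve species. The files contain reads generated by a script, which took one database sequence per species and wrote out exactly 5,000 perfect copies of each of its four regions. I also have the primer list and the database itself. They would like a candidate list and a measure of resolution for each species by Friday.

The main thing is to put all four regions through one joint reconstruction, so that every distinguishing base counts toward the answer.

Do I need to set that against each region alone? With real amplicons I would. The mixture model fits read counts, and when PCR favors a species in one region, it can absorb the excess by adding references that amplify only there. Miscalled bases attract close relatives as well, so one region sometimes gives the tighter list. But this script wrote equal numbers of perfect copies. There is no excess to absorb and no miscalled base, so the model's assumptions hold and the ordinary joint run answers the question.

I will prepare the database for our four primer pairs and the simulated read length, with two mismatches allowed per primer. The usual cutoff of 0.01% of each region's reads can stay, although nothing here falls below it. I will also exclude references that match a region's primers perfectly yet have no reads there. That cannot remove a true source, since each has thousands of reads in every region.

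After fitting the whole community, I will pull out all the groups of indistinguishable references belonging to each species. Each member gets an equal part of its group's frequency, and I will scale those parts to total one within the species. With these as p, my resolution measure is exp(−Σ p ln p), the effective number of candidates. As a check on my setup, I will confirm that each source sequence appears in its own list.

Friday's table will give the twelve lists and their values, labeled as the best case the group requested. I will note that real biofilm libraries may resolve less well and may contain organisms that the database lacks.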